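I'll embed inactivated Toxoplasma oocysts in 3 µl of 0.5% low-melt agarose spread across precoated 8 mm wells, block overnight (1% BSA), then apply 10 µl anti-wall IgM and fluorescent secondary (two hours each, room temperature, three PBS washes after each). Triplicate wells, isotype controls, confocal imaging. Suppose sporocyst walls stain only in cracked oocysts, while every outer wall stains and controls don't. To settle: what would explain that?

Cracked and intact oocysts share the same gel, reagents and washes, but differ in whether antibody can reach the interior. The intact oocyst wall excludes even many small molecules, so an IgM of roughly 900 kDa will not cross it.

The agarose could conceivably add a second barrier. However, 3 µl over about 50 square millimetres makes a layer roughly 60 µm thick, and 0.5% agarose has pores of roughly hundreds of nanometres, against about 35 nm for IgM. Diffusion across it should take minutes, well within two hours. Staining of every outer wall confirms delivery, and clean controls argue against retained antibody.

Cracking might also admit antibody that sticks nonspecifically, or the signal might be wall autofluorescence. Either would appear in cracked oocysts in the IgM isotype wells at the same settings, so those are the appropriate comparison, and the controls are negative.

The likeliest explanation is therefore that the antibody recognises an epitope present on both oocyst and sporocyst walls, but reaches the sporocysts only through a break. Unstained sporocysts in intact oocysts are inaccessible and should not be scored as lacking antigen. Deliberately rupturing oocysts before embedding should increase the share with stained sporocysts.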